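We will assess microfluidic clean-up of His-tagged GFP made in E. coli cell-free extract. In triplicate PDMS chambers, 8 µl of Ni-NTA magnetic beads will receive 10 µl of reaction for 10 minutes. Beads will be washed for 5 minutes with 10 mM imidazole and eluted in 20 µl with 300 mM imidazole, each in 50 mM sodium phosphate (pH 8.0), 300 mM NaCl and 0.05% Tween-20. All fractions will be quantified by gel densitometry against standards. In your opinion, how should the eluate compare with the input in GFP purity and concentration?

The chemistry is appropriate. At pH 8.0 the His tag should bind well, while 300 mM NaCl, Tween-20 and a 10 mM imidazole wash should remove most extract proteins without stripping much GFP. Elution with 300 mM imidazole should release most of what is bound. A few histidine-rich E. coli proteins may follow it, but GFP should go from one band among many to the dominant band.

Concentration is set by the volumes. GFP from 10 µl of reaction ends up in 20 µl, so even perfect recovery gives half the input concentration. Incomplete binding, washing and retention on the beads will lower this further. For illustration, 60 to 80% recovery would give 30 to 40% of the starting concentration. Densitometry should therefore report purity as GFP's share of each lane, and recovery as concentration multiplied by fraction volume. Concentrating the product would require an elution volume well below 10 µl, or a larger load.

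I expect the eluate to be substantially purer than the input but more dilute, at no more than half its GFP concentration.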